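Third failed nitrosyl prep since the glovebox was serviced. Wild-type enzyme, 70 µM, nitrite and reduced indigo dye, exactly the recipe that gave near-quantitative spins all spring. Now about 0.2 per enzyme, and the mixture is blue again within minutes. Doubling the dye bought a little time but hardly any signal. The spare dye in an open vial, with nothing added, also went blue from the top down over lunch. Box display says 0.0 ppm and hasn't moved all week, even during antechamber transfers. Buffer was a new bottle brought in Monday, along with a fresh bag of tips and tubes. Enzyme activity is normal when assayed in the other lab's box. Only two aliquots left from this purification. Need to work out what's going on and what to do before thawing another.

The box almost certainly has oxygen in it, and the sensor isn't reporting it. Dye going blue from the top down points to the atmosphere, and a reading that never moves suggests a dead or isolated sensor. Oxygen consumes both reductant and NO, so extra dye only buys time. Both aliquots stay frozen while I check the following.

- The service is the likeliest source. I'll check that circulation is on, the purifier and sensor valves are open and the supply gas is right, then run a pressure-hold test. Any leak gets fixed before I purge and regenerate the catalyst. A borrowed oxygen meter would settle whether the sensor needs replacing.
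- Monday's buffer and plastics may be adding oxygen. In the other lab's box, I'll add reduced dye to a sample of that buffer, carried over sealed. If it blues, the buffer needs degassing again. Plastics get overnight evacuation and several days open in a good box.

Before thawing anything, I want an open vial of reduced dye to stay yellow for several hours, ideally overnight, followed by a successful myoglobin run with the same reagents and plastics.

If the repair drags on, I'll do the prep in the other lab's box with their equilibrated supplies and fresh dye and nitrite, using one aliquot and freezing the sealed tube immediately.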